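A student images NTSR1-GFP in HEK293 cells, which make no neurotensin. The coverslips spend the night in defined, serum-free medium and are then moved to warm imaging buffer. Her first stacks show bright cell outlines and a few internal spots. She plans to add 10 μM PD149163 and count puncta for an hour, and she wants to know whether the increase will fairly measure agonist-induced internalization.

**How do these puncta arise?**

Activated receptors move from the membrane into endosomes, which appear as spots.

**When does the starting count mislead?**

Cutting brain slices probably releases neurotensin, which internalizes receptors early and shrinks the later response. Such slices should recover in 1 μM SR48692, a reversible antagonist removed only at imaging. They still respond to 10 μM PD149163.

**Does she need that precaution?**

No. Neither her cells nor their medium supplies neurotensin. She should add agonist as planned, subtract each cell's starting count, and compare with vehicle-treated coverslips.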